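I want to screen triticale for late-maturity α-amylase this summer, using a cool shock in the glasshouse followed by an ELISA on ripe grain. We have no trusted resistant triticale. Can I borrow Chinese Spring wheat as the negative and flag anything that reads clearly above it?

Readings depend on the growing season as well as genotype. Summer shocks can raise amylase, reshuffle lines and make Chinese Spring positive, so susceptible entries could escape your flag. That is known for wheat at one glasshouse site. Labs disagree, and triticale may respond differently.

Each time, grow Chinese Spring, Hartog, Janz and a susceptible semi-dwarf wheat, shocking half the tillers. Require a high reading from the shocked susceptible wheat. Then keep Chinese Spring if it stays low. If it climbs while Hartog and Janz stay low, try their shocked readings as your baseline.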